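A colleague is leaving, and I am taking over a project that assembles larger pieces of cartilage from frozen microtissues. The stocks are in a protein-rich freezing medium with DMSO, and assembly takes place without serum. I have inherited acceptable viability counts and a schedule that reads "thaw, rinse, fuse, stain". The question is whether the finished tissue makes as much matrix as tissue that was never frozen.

The word "rinse" needs spelling out. If it means going straight into serum-free medium, I risk killing the very cells that must form the joints, probably through the sudden drop in protein osmotic pressure. They are a small minority, so the counts could look fine while the construct develops persistent seams short of glycosaminoglycan and stains more weakly.

My version will clear DMSO before withdrawing protein. After a 37 °C thaw, 1 mL of stock gets washed in 10 mL of DMSO-free medium at 90% serum. Five minutes at 50% and five at 10% follow, then a wash and resuspension in serum-free chondrogenic medium. All the solutions must be warm. I will choose young microtissues and fuse at 2% oxygen.

Little has been established about the size or cause of this loss, so I will try both rinses beside unfrozen material of the same donor, age and oxygen exposure. I want confocal live/dead images of the surfaces, followed by Alcian blue sections through the joints at two weeks.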